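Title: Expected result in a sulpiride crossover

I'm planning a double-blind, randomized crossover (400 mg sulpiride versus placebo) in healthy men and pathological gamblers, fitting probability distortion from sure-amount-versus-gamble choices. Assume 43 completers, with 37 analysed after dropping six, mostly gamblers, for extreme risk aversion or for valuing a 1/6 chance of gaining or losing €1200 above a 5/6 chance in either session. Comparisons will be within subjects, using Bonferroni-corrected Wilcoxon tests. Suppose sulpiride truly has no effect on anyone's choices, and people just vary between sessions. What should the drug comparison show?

The detail that stands out is that six people are excluded on the basis of their choices, the same data used to fit distortion. To manufacture a drug effect, though, the rule would have to treat the two conditions differently. Dropping people only for odd placebo sessions, for example, could create a difference through regression to the mean.

Your rule applies to either session and removes the whole participant. With randomized order and an inert drug, the sulpiride and placebo labels are interchangeable, so exclusion favours neither positive nor negative differences. Losing mostly gamblers reduces that group's size and representativeness, but each remaining person is still their own control.

The comparison should therefore show no systematic drug effect. Among the 37, sulpiride-minus-placebo differences in distortion should scatter around zero, for gains and losses and in both groups. The Wilcoxon tests will most likely all be nonsignificant, with Bonferroni correction holding the chance of any false positive in the corrected family to at most 5%, assuming the usual threshold.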